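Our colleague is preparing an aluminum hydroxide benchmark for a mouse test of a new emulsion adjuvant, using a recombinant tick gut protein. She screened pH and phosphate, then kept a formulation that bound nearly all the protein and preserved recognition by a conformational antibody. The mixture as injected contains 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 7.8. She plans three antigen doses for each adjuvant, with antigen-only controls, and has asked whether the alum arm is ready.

Go ahead with the formulation she has chosen. A buffer picked for adsorption can make an unfair benchmark when it contains very little salt, because alum can bind almost all the antigen in such a buffer and still immunize weakly. That would flatter the emulsion. Her mixture, however, contains 140 mM NaCl as injected, so that cause is absent. She has no need to reformulate or add a salt comparison.

The work can follow the usual course.

1. Record the final composition. Ionic strength is I = ½Σcz², where c is each ion's concentration and z its charge. The NaCl supplies 140 mM and the Tris about 3 mM, which is close to physiological. These concentrations already account for the adjuvant stock.
2. Confirm adsorption on the dosing batches by pelleting the alum and measuring protein in the supernatant. Repeat the conformational antibody check. Binding of 70–80% would not by itself disqualify the formulation, although very poor binding would need investigation.
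3. Use the same mixing and holding times on every dosing day. Check particle size or settling for consistency between batches, without aiming for a particular size.
4. Hold the aluminum dose fixed and spread the three antigen doses over a hundredfold range, such as 0.1, 1 and 10 µg. Judge antibody responses across that range, with a functional assay if one is available.
5. Compare alum with antigen alone to verify that the benchmark is acting as an adjuvant.
6. Compare alum with the emulsion after every immunization, since their ranking can change with boosting.

If the emulsion comes out ahead, she can report an advantage over a reasonably formulated alum benchmark for this antigen and schedule.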